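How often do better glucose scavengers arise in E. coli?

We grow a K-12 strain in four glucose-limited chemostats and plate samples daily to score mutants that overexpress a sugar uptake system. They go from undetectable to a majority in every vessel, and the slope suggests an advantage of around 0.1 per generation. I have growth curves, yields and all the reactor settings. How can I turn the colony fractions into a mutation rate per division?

A quick Wright–Fisher fit would probably exaggerate your mutation rate while getting the advantage right. At this selection strength, expect roughly a three- to fivefold excess and a credible region that excludes the real value. Matching effective population size does not prevent it, and the curves still look convincing because the rate compensates for mistimed dynamics.

Model the reactor itself, with ancestors, scavengers and other beneficial mutants. Each grows at rS/(S + k), where r is its maximum growth rate, S is glucose concentration and k is the half-saturation constant. Track glucose inflow, outflow and consumption, and remove cells at your dilution rate. Beginning at inoculation, draw Poisson counts of divisions, losses and mutations over short steps. Train a neural posterior estimator on 10,000–100,000 runs from broad log-uniform priors, then apply it to each vessel.

The size of the bias rests on limited yeast-based evidence, so don't borrow it for bacteria. Generate trajectories with known rates under your settings, fit both models, and compare their estimates and intervals with the inputs. Report the chemostat rate as model-dependent.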